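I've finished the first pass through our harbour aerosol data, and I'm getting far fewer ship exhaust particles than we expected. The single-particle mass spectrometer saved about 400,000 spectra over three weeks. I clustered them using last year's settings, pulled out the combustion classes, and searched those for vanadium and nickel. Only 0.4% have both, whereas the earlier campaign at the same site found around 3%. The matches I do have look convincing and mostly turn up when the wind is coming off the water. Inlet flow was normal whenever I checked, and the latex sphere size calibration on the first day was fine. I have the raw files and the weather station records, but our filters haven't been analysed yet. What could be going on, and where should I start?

I'd first suspect the combustion preselection, since ship particles can land in sulfate or metal clusters. Search all 400,000 spectra for vanadium at m/z 51 and its oxide at 67, then check nickel at 58 and 60 separately. If the share recovers, use that selection.

If it doesn't, plot peak positions, intensities and hit rate by day, because latex sizing doesn't check these. Shifted peaks need mass recalibration. Fading signals lose nickel first, so compare both campaigns on vanadium alone.

Next, compare only onshore winds and matching sizes, using counts per hour, since extra background particles dilute percentages.

A remaining shortfall may be real, especially if fuel sulfur rules tightened between campaigns, as distillate fuels contain little of either metal. Vanadium and nickel on your filters would test that independently.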